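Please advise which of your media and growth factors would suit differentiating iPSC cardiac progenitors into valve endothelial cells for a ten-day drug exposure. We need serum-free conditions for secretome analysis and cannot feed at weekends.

I would start with serum-free E6 and 100 ng/mL VEGF-A165 for six days, plating on Matrigel at 100,000 cells/cm² with 10 µM Y27632 for the first day. I can't confirm a particular supplier's range, but equivalent recombinant human factors should suit. Omit BMP4 and TGFβ1, since cells specified with them can look endothelial yet turn mesenchymal during your exposure. Then enrich for CD144 and check CD31 and nuclear NFATC1.

This suits monolayer progenitors made with Wnt3a/BMP4 then FGF2/BMP4. Yield and stability vary between labs, so check both in your line.

For the exposure, keep E6 with 100 ng/mL VEGF. An alternative to test is fibronectin and Human Endothelial SFM with the same VEGF and 10 ng/mL FGF2. SB431542 at 5 to 10 µM can limit drift during expansion, but omit it during dosing if your drug might affect TGFβ signalling.

Feed on Monday, Wednesday and Friday, with 1.5 to 2 times the volume on Friday, and choose thermostable FGF2 if you include it. Starting exposure on a Monday leaves just one weekend. Pilot all ten days first, since this duration and feeding gap are unproven, checking junctions and ACTA2 in vehicle wells at the end, and the drug's stability over 72 hours.

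Serum-free media can still contain abundant albumin, although E6 has none. Albumin is usually fine for immunoassays, but for mass spectrometry, wash three times and collect for the final 6 to 24 hours in albumin-free basal medium containing VEGF and the drug. Include cell-free blanks, check viability and normalise to cell number.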